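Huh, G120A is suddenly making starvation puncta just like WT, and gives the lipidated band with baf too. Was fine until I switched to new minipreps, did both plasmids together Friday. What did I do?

Most likely you swapped the tubes or got WT into the G120A prep on Friday. G120A lacks the glycine needed for conjugation, so a truly lipidated reporter points to WT DNA. Looking just like WT favors a swap or the same clone picked twice, since slight carryover should give a weaker phenotype.

Check the WT wells from the same experiment. If they have gone diffuse, it's a swap. If both make puncta, you probably have WT in both tubes.

1. Sequence both new preps across codon 120. Whole plasmid sequencing works, or use Sanger with a primer close enough to read the end of LC3. Inspect the trace or raw reads, because a consensus can hide a mixture. A digest generally won't distinguish them.

2. Meanwhile, transfect any remaining old G120A alongside both new preps, using equal DNA amounts. Compare fed cells with two hours of starvation plus 100 nM baf. If only the old G120A stays diffuse, the new prep is responsible.

3. If sequencing shows a clean swap, relabel and carry on. If the mutant tube is WT or mixed, retransform the old verified DNA or streak the original glycerol stock. Pick two or three single colonies and sequence them before use. Even an apparently empty old tube, rinsed with 5 to 10 µL of water, usually gives colonies.

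4. If the sequence is clean G120A, repeat with fresh transfection mixes and check which band you're reading. An LC3 antibody also detects endogenous LC3-II at about 14 to 16 kDa, which rises with baf whichever plasmid you use. A GFP fusion runs around 40 to 45 kDa, so probe for the tag. A more concentrated prep can also cause aggregates, but those should appear in fed cells too and lessen with less DNA.

Set aside any glycerol stocks made from Friday's cultures until the sequences are back, then make one verified midiprep of each plasmid and aliquot it.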